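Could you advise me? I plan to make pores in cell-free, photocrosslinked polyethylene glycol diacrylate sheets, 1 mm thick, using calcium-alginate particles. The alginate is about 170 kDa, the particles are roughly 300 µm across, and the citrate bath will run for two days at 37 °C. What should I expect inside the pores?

Your template has to exit through intact material, which can be slow enough to defeat a standard timing. Gently isolated leaf hairs, for instance, barely take up a brief Toluidine Blue stain, probably because undamaged cells admit it slowly.

Your polymer network may similarly delay outgoing chains, so I suspect leftover alginate in pores you would count as empty.

In crosslinked gelatin methacryloyl, citrate-dissolved 170 kDa alginate can stay for two days, probably held by the mesh, while 16 kDa chains can clear from 1 mm discs. Even there, findings vary between labs. Shorten some by stirring at 20 mg/mL and 80 °C for three days, then dialyze at 3.5 kDa. Label both lengths with fluorescein, and image your sheets' centers before and after the 48-hour leach.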